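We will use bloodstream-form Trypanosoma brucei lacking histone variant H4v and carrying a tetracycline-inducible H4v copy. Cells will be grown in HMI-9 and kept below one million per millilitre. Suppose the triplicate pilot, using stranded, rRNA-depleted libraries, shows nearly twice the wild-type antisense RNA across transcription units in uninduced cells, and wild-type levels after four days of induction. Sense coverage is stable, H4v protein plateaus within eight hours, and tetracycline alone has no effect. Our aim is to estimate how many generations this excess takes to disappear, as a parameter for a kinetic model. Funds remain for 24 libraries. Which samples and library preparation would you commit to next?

Your pilot fixes the two ends of the curve, with nearly twofold excess at the start and none after four days. Bloodstream forms double roughly every six to seven hours, so that gap spans about fourteen generations. If the excess halves with each division, it will be hard to measure after three or four, which puts the most informative samples early.

Before spending libraries there, consider whether the handling could create the decline. Tetracycline can affect mitochondrial translation, but it did nothing alone. Serum can carry traces of tetracyclines and cause leaky expression, yet your uninduced cells retain a clear excess. Dilution refreshes nutrients as well as lowering density, but cultures kept below one million per millilitre should experience little crowding stress to recover from.

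Reverse transcription can manufacture false antisense from sense RNA. However, sense coverage is stable, so that background should be similar throughout and is captured by the wild type. Ribosomal depletion can remove unintended transcripts, but should do so equally at every time. Switching to poly(A) selection would be riskier, since it also selects for RNA processing and could lose the antisense molecules you are following.

The protein takes up to eight hours to plateau, and incorporation into chromatin may take longer. Your model should therefore allow a lag, and its rate will describe overall recovery without proving that division causes it.

I would keep the stranded, rRNA-depleted preparation and sample three independent cultures at 0, 8, 14, 20, 30, 48 and 96 hours after induction. Spend the remaining three libraries on wild type grown alongside, and fit the excess above that baseline against generations. Count cells at every harvest and dilution so that those generations are measured, and spread time points evenly across preparation batches. I am confident in this allocation, though with so modest an excess, expect a firmer estimate of the halving time than of the final disappearance.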